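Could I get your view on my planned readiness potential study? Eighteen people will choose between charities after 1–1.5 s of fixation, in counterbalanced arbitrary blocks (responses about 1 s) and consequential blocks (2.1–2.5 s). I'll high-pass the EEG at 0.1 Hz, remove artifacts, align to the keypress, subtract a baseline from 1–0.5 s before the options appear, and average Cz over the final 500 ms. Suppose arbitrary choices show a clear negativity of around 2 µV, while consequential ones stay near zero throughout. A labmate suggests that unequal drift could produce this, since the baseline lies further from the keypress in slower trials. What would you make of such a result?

I'll trace what each step could add. Gel, electrodes and skin generate slow offsets, and sweating might increase when choices matter. But electrode drift mostly isn't locked to the keypress, so it tends to average away, and the high-pass suppresses it further. Counterbalancing handles gradual settling, while artifact removal deals with large eye and skin potentials.

Then comes baseline subtraction. The baseline centre lies about 1.75 s before arbitrary keypresses and 3 s before consequential ones. For shared drift to create a 2 µV gap over that extra interval, it must run positive at roughly 1.5 µV per second. That should leave a visible slope in the consequential average. Subtracting a baseline only shifts a trace vertically, so it cannot flatten a ramp. To stay near zero throughout, drift would have to mirror the readiness potential in timing and size, which I find unlikely. Anticipation during fixation could likewise offset the baseline without erasing a later ramp.

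The filter also attenuates slow signals, but at 0.1 Hz it should preserve much of a negativity developing over the last second. It could trim the amplitude, but hardly remove it.

I would read this as a real difference: the usual readiness potential at Cz appears before arbitrary choices and is absent or strongly reduced before consequential ones, though that doesn't mean motor preparation is absent. To answer your labmate, I would rebaseline both conditions to 1–0.5 s before the keypress. I expect the difference to persist, somewhat smaller because that baseline includes part of the ramp.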